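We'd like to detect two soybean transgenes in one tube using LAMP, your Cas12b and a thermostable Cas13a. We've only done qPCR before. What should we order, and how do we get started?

Build each assay separately, then combine them. I can't supply enzyme, but AapCas12b and TccCas13a both work at about 56 °C. Activated AapCas12b can also cut TccCas13a's mixed-base RNA reporter, making one transgene look like both. This doesn't happen in every setup, so check yours before buying in bulk.

Alongside those, order warm-start Bst polymerase with buffer, thermostable T7 polymerase such as Hi-T7, dNTPs, NTPs, magnesium sulfate, RNase inhibitor and LAMP dye. You'll also need primers, two guides per target, quenched FAM poly(T) DNA and Cy5 mixed-base RNA reporters, and certified soybean reference materials. Your qPCR machine can read it.

1. Design two or three primer sets per target in PrimerExplorer, spanning insertion junctions if you need event specificity. Put a T7 promoter within one inner primer for the Cas13a target.
2. Screen LAMP alone at 56 °C with 1.6 µM inner, 0.2 µM outer and 0.4 µM loop primers, 1.4 mM each dNTP and 8 mM magnesium.
3. Place guides away from primer sequences. Cas12b needs a T-rich PAM, and the Cas13a guide must complement the transcript.
4. Drop the dye and try 50 nM of each Cas-guide complex, 250 to 500 nM reporters, 0.5 mM each NTP and titrated T7, reading every minute for an hour.
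5. Combine the assays, checking each target alone for crosstalk, then compare dilutions with qPCR. If abundant Cas12b target lights Cy5 even without Cas13a, switch to HheCas13a with a poly(U) reporter, which AapCas12b spares, after confirming it gives a usable one-pot signal.

Never open finished tubes, since LAMP carryover is stubborn. If one assay dominates, halve its primers or use two tubes.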